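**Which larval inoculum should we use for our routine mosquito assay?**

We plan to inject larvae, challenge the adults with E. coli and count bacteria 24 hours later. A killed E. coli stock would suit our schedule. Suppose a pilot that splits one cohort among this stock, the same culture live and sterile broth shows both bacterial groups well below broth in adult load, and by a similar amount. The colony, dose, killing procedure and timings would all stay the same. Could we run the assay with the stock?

Adult counts fall in this assay when the larval injection leaves a lasting effect on bacterial control, and broth shows what the injection alone does. Killed cells mislead when they fail to produce an effect that live cells would have produced. That is known in one Anopheles gambiae colony at one dose of E. coli heated to 95°C for 10 minutes. The heated cells leave adult loads almost untouched, whereas live cells reduce them by something like 60–80%.

The pilot you describe is exactly the check for that problem. If both preparations come from one culture, go into one cohort and lower loads similarly against broth, your stock reproduces the effect under your conditions. You are also keeping those conditions fixed, so the comparison applies to your routine runs.

Prepare and inject the stock just as in the pilot, include broth-injected larvae each time, challenge adults of the same age, and compare 24-hour loads within each sex. State the killing procedure in your methods and go ahead with the killed stock.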